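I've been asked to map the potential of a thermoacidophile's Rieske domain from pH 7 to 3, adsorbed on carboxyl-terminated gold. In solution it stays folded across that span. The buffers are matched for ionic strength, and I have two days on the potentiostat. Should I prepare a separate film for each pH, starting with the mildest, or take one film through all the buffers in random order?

Changing salt levels could masquerade as a pH effect, but the matched buffers take care of that. What bothers me is that shuffling the order assumes a sample forgets each treatment, and my only grounds for believing so come from solution. A protein held against a surface may be deformed by conditions it otherwise survives, and may stay that way.

If pH 3 came up early and inactivated the domain on the gold, all the later buffers would look bad too. I'd lose good measurements at mild pH and might blame the preparation. I don't know that this protein is vulnerable, but neither its habitat nor its solution fold shows that an acid step on this monolayer can be undone.

So I'll use separate films and find the limit for this surface. The essential measurements come first, at pH 7 if the wave is stable there. Each new film then goes from 7 to its test pH, half a unit lower than the last, and back. I'll divide the final baseline-subtracted peak area by the starting area and compare it with a film swapped equally often at pH 7. Any film that fails to recover gets retired, and I won't fit a midpoint to its remnant.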